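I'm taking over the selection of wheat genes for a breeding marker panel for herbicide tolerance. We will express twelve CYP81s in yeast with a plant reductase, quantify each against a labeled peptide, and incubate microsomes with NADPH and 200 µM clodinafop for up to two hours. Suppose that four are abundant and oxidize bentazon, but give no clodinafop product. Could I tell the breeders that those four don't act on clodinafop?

All my reassurance would be indirect. I'd know that the protein was there and that it worked on something else, but not that this test can display the reaction I care about. Wherever that link is missing, an incapable enzyme and an unsuitable assay give the same empty trace.

For clodinafop in microsomes, the gap is real. Some wheat CYP81s that handle other herbicides show nothing with it, or with pinoxaden, yet make small amounts of oxidized product in living yeast. Perhaps the longer exposure matters, though that hasn't been tested. Nor could I have guessed the direction, since nicosulfuron can be missed in cells and belongs in microsomes first. My list would err toward too few genes, and the breeders might never revisit the omissions.

I could say only that no product was detected in microsomes. Before writing "inactive", I'll feed clodinafop to induced cultures of all four for 24 hours, treat empty-vector yeast identically, and compare the supernatants by LC–MS. Each format also needs an enzyme known to oxidize clodinafop, because neither bentazon turnover nor abundant protein validates this negative. If I can't get such a control to work, any remaining blanks go to the breeders as unresolved.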